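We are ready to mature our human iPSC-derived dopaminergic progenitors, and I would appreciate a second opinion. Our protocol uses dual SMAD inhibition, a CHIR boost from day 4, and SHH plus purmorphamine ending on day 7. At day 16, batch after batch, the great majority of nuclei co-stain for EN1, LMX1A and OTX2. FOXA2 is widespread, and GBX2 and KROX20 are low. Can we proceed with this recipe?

Yes, move on to maturation. Ending Hedgehog stimulation after a week is a concern when abundant FOXA2, LMX1A and OTX2 conceal a shortage of EN1-positive cells. In that situation, continuing purmorphamine through patterning can help substantially. You have already counted EN1 co-expression, and it is high, as it can be with an early WNT boost. Longer exposure would probably add little.

Keep your schedule, retain EN1 in routine batch staining, and check after maturation that the TH-positive neurons still express both EN1 and FOXA2.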